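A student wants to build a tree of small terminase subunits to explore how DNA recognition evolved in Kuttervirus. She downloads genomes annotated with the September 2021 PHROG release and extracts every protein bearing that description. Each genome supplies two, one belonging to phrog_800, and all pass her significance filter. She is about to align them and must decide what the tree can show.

1. Why does getting two per genome matter?

This role is normally single, so one family may be misnamed. Agreement among relatives merely repeats the database's label.

2. How should she decide between them?

She should compare gene neighborhoods and search pdb70. Here phrog_800 lies among nucleotide metabolism genes, away from the terminase pair, and matches deoxynucleoside kinases. Together these findings outweigh any family score, although kinase activity is unproven.

3. What belongs in the tree?

She should align only the subunits beside the large terminase, recording phrog_800 as a putative kinase. Mixing unrelated proteins would create a meaningless deep split.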